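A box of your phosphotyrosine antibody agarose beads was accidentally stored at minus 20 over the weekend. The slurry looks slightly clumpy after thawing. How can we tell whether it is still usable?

The surest test is a small pulldown alongside beads that were never frozen. The antibody often survives one freeze, but ice can fracture agarose and cause clumping. Check the storage buffer first, because beads in 50% glycerol won't have frozen and are very likely fine.

- Wash an aliquot in cold PBS and rotate gently for 15 minutes, without vortexing. Under a microscope, you want smooth spheres with few fragments or persistent clumps.
- Split a lysate from pervanadate-treated cells, and incubate about 0.5 to 1 mg with 20 µl of each slurry for two hours at 4 °C. Match the settled bead volumes, since clumpy slurry pipettes unevenly.
- Blot the eluates and flow-throughs for phosphotyrosine, and stain for total protein. A weaker eluate with more signal left unbound means lost capacity, while extra stained bands suggest nonspecific binding.

If recovery and background match, carry on using them and store them at 4 °C. Without an unfrozen box, repeat a familiar sample and compare it with earlier results. A modest loss can be offset with more beads for routine westerns, but replace them for quantitative MS or precious samples, and avoid mixing boxes within an experiment.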